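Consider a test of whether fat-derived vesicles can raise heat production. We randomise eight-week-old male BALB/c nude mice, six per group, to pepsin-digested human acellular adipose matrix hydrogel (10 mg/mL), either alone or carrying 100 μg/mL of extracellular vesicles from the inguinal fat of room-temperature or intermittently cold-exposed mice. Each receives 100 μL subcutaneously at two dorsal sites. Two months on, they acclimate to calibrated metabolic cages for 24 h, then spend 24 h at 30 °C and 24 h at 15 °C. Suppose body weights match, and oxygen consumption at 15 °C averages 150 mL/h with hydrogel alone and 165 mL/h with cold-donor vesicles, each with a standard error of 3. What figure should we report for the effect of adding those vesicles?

The comparison group carries an adipose matrix implant, which could itself recruit fat cells and influence metabolism. However, both groups receive the same 200 μL of gel, so any effect of the scaffold is shared and drops out of the difference. With body weights matched, we can attribute that difference to adding the vesicles.

We report an increase in oxygen consumption at 15 °C of 15 mL/h, or 10%, over hydrogel alone. The standard error of the difference is √(3² + 3²), about 4.2 mL/h. With ten degrees of freedom, the 95% confidence interval is roughly 6 to 24 mL/h (p ≈ 0.005), consistent with greater heat production in the cold.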